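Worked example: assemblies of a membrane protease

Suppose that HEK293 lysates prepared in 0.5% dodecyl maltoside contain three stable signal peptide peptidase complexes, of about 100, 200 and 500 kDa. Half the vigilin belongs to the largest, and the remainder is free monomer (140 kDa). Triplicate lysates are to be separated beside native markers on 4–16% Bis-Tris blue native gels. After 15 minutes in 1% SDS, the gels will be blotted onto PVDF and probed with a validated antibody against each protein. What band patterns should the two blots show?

Each antibody will reveal the positions to which its protein travelled during the native run, so the main question is whether the assemblies survive that run. Dodecyl maltoside and Coomassie can strip off weak partners, but you have specified complexes that are stable in this lysate. Substantial further dissociation would be needed to erase the upper vigilin band, and nothing here suggests it. The SDS soak comes after separation, so it unfolds the proteins where they sit and helps them transfer. Fifteen minutes allows little diffusion of proteins this large in a gel.

The apparent sizes deserve some latitude. Membrane complexes carry detergent, lipid and dye, and often run above their protein mass against soluble markers. An elongated protein such as vigilin can also run slowly. These effects can shift the assigned sizes by tens of percent, but are unlikely to merge species this well separated. They also cannot separate two proteins travelling in the same complex.

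Transfer and epitope exposure could differ between free and assembled vigilin. The SDS treatment reduces both differences, so I would allow for somewhat unequal intensities without expecting either band to disappear.

Your peptidase blot should show three bands, corresponding to the roughly 100, 200 and 500 kDa complexes, with relative intensities that the information given doesn't determine. Your vigilin blot should show two bands of broadly similar strength, one aligned with the largest peptidase band at nominally 500 kDa and one for the monomer at nominally 140 kDa. Vigilin should be absent from the two smaller complexes, and the free vigilin contributes no band to the peptidase blot.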